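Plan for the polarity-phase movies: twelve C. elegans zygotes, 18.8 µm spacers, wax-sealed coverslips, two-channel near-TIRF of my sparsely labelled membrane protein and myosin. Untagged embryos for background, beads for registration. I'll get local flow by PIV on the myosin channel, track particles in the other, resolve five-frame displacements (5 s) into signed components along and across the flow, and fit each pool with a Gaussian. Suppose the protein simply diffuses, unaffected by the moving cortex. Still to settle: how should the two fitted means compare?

Let's ride along with one molecule. Every second it takes random steps in the membrane, while myosin slides beneath it at roughly 0.1 µm/s. By assumption it feels none of that, so a downstream step is as likely as an upstream one. With an illustrative diffusivity of 0.1 µm²/s, five seconds spreads it about 1 µm along each axis, whereas being carried would add about 0.5 µm downstream.

Could we manufacture that shift ourselves? Our axis comes from myosin, independently of the molecule's steps, and we keep the signs, so projection merely rotates a symmetric cloud. Errors in PIV direction cannot move its centre, and a fixed registration offset cancels from displacements. We would need the linker to favour downstream steps, or a sizeable share of our tracks to be myosin bleeding through. Neither is likely with sparse particles, separated channels and tracking that is not guided by the flow.

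What about the embryo around it? It is gently squeezed and sealed in, but a zygote uses little oxygen over these few minutes, and continuing myosin flow shows us that it is still polarising. Sliding of the whole embryo would have to approach several micrometres per minute to mimic transport, which would be obvious and is unlikely in this mount.

So we expect both fitted means to be zero within error, and indistinguishable from each other, with similar widths set by diffusion and localisation noise. A positive mean along the flow, with zero across it, would indicate advection.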